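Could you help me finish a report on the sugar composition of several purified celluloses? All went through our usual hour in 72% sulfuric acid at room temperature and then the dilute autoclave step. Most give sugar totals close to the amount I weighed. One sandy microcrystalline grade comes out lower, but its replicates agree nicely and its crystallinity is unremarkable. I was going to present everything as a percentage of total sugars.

Keep dry mass as your denominator, because that low total is useful evidence. Centrifuge the sandy grade's hydrolysates and look for a pellet. Some agglomerated celluloses dissolve incompletely after an hour's swelling, however normal their crystallinity, and they can do so reproducibly. The lost glucose makes hemicellulose's share look too large.

Rerun this grade after ball-milling and drying, and extend the swell to four hours at room temperature. Use 50 µL of the acid per accurately weighed 5 mg, in triplicate. Follow with 1.45 mL of water and an hour at 121 °C, including sugar standards to correct for losses. Convert hexoses to polymer mass with a factor of 0.90 and pentoses with 0.88.

The longer treatment has not been widely validated, so include one-hour portions and one of your well-behaved celluloses. A substantial glucose gain with unchanged xylose and mannose confirms the diagnosis, whereas less xylose warns of degradation. Even a successful rerun can miss several percent of the mass. Measure lignin and extractives, and report whatever remains unexplained.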